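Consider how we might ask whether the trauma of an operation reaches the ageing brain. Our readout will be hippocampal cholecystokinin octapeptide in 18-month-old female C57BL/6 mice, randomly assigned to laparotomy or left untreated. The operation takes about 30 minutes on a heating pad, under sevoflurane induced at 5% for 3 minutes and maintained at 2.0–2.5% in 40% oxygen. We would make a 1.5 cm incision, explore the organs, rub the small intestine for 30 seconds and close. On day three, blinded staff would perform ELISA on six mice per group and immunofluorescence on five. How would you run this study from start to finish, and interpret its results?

My first thought is that only the operated mice receive sevoflurane, so could the anaesthetic change the peptide? It does alter neuronal activity, but to mislead me it would have to leave a sizeable shift in peptide stores three days later. This is about half an hour at roughly one minimum alveolar concentration, with warming and added oxygen, and the drug is largely exhaled within hours. Lasting effects are chiefly a concern with prolonged or repeated exposure, whereas the wound and handled bowel will still be inflamed on day three. I think anaesthesia is unlikely to dominate.

I also wonder what the antibodies recognise, since longer cholecystokinin forms share the octapeptide's C-terminus. The octapeptide predominates in brain, so this is unlikely to reverse a clear result, although I would describe the staining as cholecystokinin immunoreactivity.

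I would randomise eleven mice per group, monitor temperature and breathing during surgery, provide standard analgesia, and record weight and food intake. At 72 hours I would collect both groups in alternating order at the same time of day. For ELISA, I would rapidly dissect and freeze six hippocampal samples per group, extract under conditions that stop proteolysis, check spike recovery and dilution linearity, and normalise to tissue weight or protein. I would perfuse the other five mice and image matched CA1, CA3 and dentate sections at fixed settings, obtaining one value per mouse for each region.

I would go ahead with the two groups, with ELISA as the primary outcome. Agreement between the assays would show that the operation changes hippocampal cholecystokinin, most plausibly through injury and its aftermath. I would report it as an effect of laparotomy under sevoflurane, adding an anaesthesia-only group if I later needed to apportion it. A null result would exclude only a large change in this peptide on day three.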